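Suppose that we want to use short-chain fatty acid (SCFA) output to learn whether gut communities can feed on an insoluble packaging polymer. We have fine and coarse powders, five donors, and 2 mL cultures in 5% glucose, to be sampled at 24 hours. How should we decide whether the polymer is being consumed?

Adding a material tests its presence as well as its chemistry, and an untreated control confuses the two. In flies, even a targetless silencing RNA can activate a neuronal energy sensor, possibly just by engaging the silencing machinery. Here, a powder acting merely as a solid could be declared digestible.

Inedible beads can modestly increase SCFA even after 24 hours in 5% glucose, and finer ones do more, which mimics better access to food. Published experience is mixed, so test for it. Run washed glass beads matching both powders' sizes, at 0 to 500 mg, with the same glucose and donors. Try a second inert material too. Treat a gain as a sign of consumption only if the polymer outperforms these at similar surface area, and repeat the comparison in 0.05% glucose, since abundant sugar could mask real feeding.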